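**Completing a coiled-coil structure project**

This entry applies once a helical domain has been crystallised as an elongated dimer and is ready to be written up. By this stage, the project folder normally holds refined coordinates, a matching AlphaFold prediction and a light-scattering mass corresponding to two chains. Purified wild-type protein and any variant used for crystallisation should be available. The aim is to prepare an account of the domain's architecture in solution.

1. Determine both constructs' masses over a tenfold concentration span, because even solubilising mutations can change oligomeric state.
2. Record size-exclusion-coupled small-angle X-ray scattering from a single species. Mass cannot separate extended dimers from paired hairpins, and crystals and predictions can share a packing error.
3. **Extract length and thickness, because these distinguish the folds.** Compare the maximum dimension of P(r) with 1.5 Å per residue. Fit ln[qI(q)] = constant − q²Rc²/2 where it is linear and qRc is below about 1.3. For rods, a cross-sectional radius Rc of 8–9 Å suggests two helices. Half the expected length with 10–14 Å suggests a folded-back, four-helix dimer.
4. Fit complete candidates, including hairpins where indicated, to the full curve. Check residuals and dimensions, since χ² near 1–2 is insufficient alone.
5. Run replicate dynamics against controls shifted by one to eight residues to assess plausibility. Resolve similar registers by crosslinking or mutagenesis, because scattering cannot.
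6. Without shape data, label the solution architecture untested. Evidence for this error comes from one protein, so its frequency is unknown.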